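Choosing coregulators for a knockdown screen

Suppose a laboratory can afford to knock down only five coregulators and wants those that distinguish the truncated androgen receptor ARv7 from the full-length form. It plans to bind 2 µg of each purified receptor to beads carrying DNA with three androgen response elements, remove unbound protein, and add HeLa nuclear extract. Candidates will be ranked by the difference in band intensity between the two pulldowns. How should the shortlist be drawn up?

The ranking depends first on how much of each receptor is loaded. At about four times its best input, ARv7 recovers less of the coactivators CARM1 and E6-AP, and removing unbound receptor does not prevent this. Agonist-bound full-length receptor shows no such decline up to about 2 µg. Loading both at 2 µg could therefore fill the shortlist with proteins that only appear to prefer the full-length form. Set the inputs separately before ranking anything.

1. Fix the conditions at 2 µg of DNA, 1 mg of extract, a 45-minute extract incubation and identical washes. Supply agonist to the full-length receptor.
2. Run the complete pulldown with no receptor and with one quarter, one and four times a starting input. Center the series on 0.25 µg for ARv7 and 2 µg for full-length receptor. Blot for CARM1 and retained receptor.
3. Choose each isoform's peak, or the lowest input on its plateau. Extend the series if recovery is still improving at either end, and confirm any decline with a second protein preparation.
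4. At those inputs, perform three independent pulldowns, comparing the isoforms on one gel each time. Detect them through a shared epitope, and include a loading control that binds the DNA beads independently of receptor.
5. For each candidate, report absolute recovery and (candidate signal − no-receptor signal) / receptor retained after the final wash.

Expect ARv7 to need roughly one eighth the mass of the full-length form. That gap need not be intrinsic to the isoforms, since they are prepared separately and only one receives agonist. Choosing inputs in this way is workable, although it has not been shown to give more accurate comparisons than matched loading.

The laboratory should accept the unequal inputs, check reproducible differences in cells by chromatin immunoprecipitation, and spend its five knockdowns on the strongest candidates that hold up.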